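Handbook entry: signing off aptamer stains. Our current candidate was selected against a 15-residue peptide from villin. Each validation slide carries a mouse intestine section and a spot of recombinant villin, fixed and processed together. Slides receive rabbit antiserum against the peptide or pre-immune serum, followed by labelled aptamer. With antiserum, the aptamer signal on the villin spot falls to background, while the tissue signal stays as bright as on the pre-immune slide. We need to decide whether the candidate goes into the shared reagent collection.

Treat this tissue signal as probably off-target.

1. Read the protein spot first, because it shows whether the block works for this aptamer. Antibodies sometimes cluster on one part of a peptide and leave another free, allowing a good aptamer to stain through the block. Here the antiserum stops the aptamer from binding villin, so its site is covered.
2. Check that spot and section received the same serum dilution and incubation time, and that the antibodies reached the section. An anti-rabbit secondary will reveal any dry patch that could mimic resistant staining.
3. Compare the sections at equal, unsaturated exposure, alongside one without aptamer. This excludes clipped images and autofluorescence as reasons for the unchanged signal.
4. Apply the usual interpretation. Binding to villin is blockable and the tissue signal is not, so something else most likely produces it. There is no need to test binding to antibody-captured peptide, since the spot has already answered the coverage question.
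5. Leave the candidate out of the collection and screen the next one. Record the staining conditions, and note that the source of the signal remains unidentified.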